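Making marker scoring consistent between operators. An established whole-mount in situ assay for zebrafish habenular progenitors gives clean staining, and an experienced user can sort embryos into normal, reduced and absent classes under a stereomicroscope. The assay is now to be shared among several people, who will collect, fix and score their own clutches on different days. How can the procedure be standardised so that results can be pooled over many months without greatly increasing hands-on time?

Use a shared reference image set, blind scoring and a control in every staining run. The boundary between normal and reduced is where people will disagree, so have the experienced user choose about five examples per class, including borderline cases, and write a rule for each, such as reduced meaning less than half the typical sibling control domain. Add an unscorable category so that damage or failed staining is never recorded as absence.

Standardise staging and colour development most tightly, since both change apparent domain size. Collect eggs within 30 minutes, raise about 50 per dish at 28.5°C, confirm stage by morphology and fix overnight in 4% PFA at 4°C. If the marker is cxcr4b, fix at about 36 hpf and exclude the pineal, whose neurons give most of the paired signal around 28 hpf and can mask habenular loss. Share aliquots of one large probe batch, and agree a development time and temperature. Keep a large wild-type batch in methanol at minus 20°C and include five to ten embryos per run, repeating runs in which they stain poorly.

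Before contributing data, each person should score the same 50 coded embryos, aiming for about 90% agreement with the expert. Repeat this every few months. If disagreement persists, have everyone take dorsal photographs at fixed settings for one person to score.

Record class counts, clutch, operator, date and probe batch in one spreadsheet. When pooling, treat the clutch as the replicate and compare against its own sibling controls, which absorbs much of the variation between days.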